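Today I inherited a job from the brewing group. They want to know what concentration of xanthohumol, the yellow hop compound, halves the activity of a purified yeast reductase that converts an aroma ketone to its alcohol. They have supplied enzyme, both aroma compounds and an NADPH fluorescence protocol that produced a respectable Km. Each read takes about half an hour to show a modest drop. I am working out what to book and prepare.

What stands out is a yellow inhibitor paired with a reaction that barely moves the signal. Xanthohumol absorbs where NADPH is excited. Once I lower the ketone below Km and inhibit the enzyme, the dimmed slope may vanish into background loss, with blanks dropping faster than reactions. Their Km tells me nothing about that regime.

I could calibrate NADPH at every dose, but a negative net rate would still be negative. I will book the GC-MS and measure the alcohol, which should have almost no background.

First I need to confirm a single product and find a linear incubation time. Then I will run triplicate doses, solvent controls and enzyme-free blanks, stopping each at that time with cold acetonitrile. After adding internal standard and extracting, I will quantify against their authentic alcohol and check that blanks have none. Product divided by time gives v, and fitting v/v_control = 1/[1 + ([I]/IC50)^h] gives the IC50 and slope factor h.

I am reasoning from one steroid enzyme system, so I will also record fluorescence during these incubations to see whether it tracks product.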